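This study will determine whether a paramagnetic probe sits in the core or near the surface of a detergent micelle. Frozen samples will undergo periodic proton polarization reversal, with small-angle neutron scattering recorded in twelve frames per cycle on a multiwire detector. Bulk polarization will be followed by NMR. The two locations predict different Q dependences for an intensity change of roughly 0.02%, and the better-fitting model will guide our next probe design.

Both models will be fitted to the difference between the time-dependent parts of the sample and a matched solvent blank. Mean subtraction alone would retain any detector modulation synchronized with the frames. Carried along the wires from leaked beam, this can reshape the low-Q curve and favour the wrong location.

We will minimize leakage, then measure sample and blank with identical microwave cycling, trigger, framing, geometry and beamstop, to similar precision. Frames will not be normalized by a beam spot, since detector modulation can pass for a transmission change.

On a common scale, each run will be reduced to Z = I − ⟨I⟩, using its own cycle mean. We will calculate C = (2/12)ΣZ cos(2πk/12) and S = (2/12)ΣZ sin(2πk/12) over frames k, and subtract the blank's pair from the sample's at every Q.

The effect is poorly characterized across detectors, so we will check ours for phase steps between rows. We will also refit the sample alone with a smooth background depending on Q and time, including NMR-constrained incoherent scattering. A location will be assigned only if both analyses support it.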